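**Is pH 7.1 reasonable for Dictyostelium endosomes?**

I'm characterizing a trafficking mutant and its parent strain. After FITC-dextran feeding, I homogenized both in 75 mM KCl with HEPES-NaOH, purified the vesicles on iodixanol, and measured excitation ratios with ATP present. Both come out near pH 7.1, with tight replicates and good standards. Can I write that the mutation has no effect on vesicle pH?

**Best answer:** Writing "no effect" could mistake two discharged preparations for two equivalent strains. Even your parent reads almost neutral, whereas fresh vesicles with ATP should be a little above pH 6.

Two steps could have erased a difference. Monovalent ions exceeding about 25 mM can make these organelles stick together and shed protons, and lengthy iodixanol purification can also drain their acidity. You cannot count on ATP to bring it back.

Repeat the isolation with 210 mM sucrose replacing the KCl. Include 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh DTT. That already supplies 18 mM potassium plus sodium, so reach pH 7.3 with Tris. Skip the iodixanol: remove debris with cold spins up to 4,000×g, then sediment vesicles for ten minutes at 20,000×g. Measure straight away in this buffer with 1 mM ATP and 10 mg/ml BSA.

Not everyone sees these losses, so try the parent in both buffers. Compare strains only once 2 µM nigericin clearly raises the parent's pH.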